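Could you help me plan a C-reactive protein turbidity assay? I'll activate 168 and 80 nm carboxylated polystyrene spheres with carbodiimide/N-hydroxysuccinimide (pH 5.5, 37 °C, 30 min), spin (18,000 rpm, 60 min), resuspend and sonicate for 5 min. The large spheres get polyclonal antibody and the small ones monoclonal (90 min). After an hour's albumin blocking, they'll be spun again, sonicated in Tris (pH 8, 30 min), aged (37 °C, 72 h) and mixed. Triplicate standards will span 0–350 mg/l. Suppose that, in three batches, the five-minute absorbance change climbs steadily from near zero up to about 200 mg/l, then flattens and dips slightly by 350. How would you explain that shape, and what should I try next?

Let's start with what makes the signal. CRP bridges antibody-coated spheres, and the clusters scatter more light than single particles. As CRP rises we get more bridges, until binding sites become scarce. Beyond that, spheres increasingly meet partners already coated with CRP, and bridging falls.

Could activation, pelleting or sonication have clumped the spheres and imitated this? Those clumps would enter every cuvette equally, raising the starting absorbance or making the blank drift. We have almost no change at zero and a steady dose response in three batches, so preparation damage is a poor explanation. Could we be reaching the photometer's ceiling? Raw absorbances will tell us, but a ceiling alone would not produce a reproducible dip.

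We are most likely seeing saturation followed by early antigen excess, the hook effect. Next, let's dilute the 350 mg/l standard twofold and fourfold, expecting readings near 175 and 88 mg/l. To extend the range, we can roughly halve the sample volume or add more coated particles, particularly the small monoclonal ones, then recheck low-end sensitivity. Meanwhile, we should report only below about 200 mg/l, dilute samples near the plateau, and test well above 350 to find where very high samples read falsely within range.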